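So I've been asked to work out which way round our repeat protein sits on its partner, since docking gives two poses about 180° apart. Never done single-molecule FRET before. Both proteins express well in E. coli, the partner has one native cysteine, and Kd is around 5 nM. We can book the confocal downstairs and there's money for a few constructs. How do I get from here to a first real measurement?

Label each end of the repeat protein in separate constructs and see which gives higher FRET to one off-center site on the partner. The poses predict opposite rankings, so you won't need exact distances.

- Model the dyes on both poses, choosing exposed sites clear of both interfaces and about 4 versus 7 nm apart. Use the native cysteine if it fits, otherwise replace it and add your own.
- Label single-cysteine repeat constructs with Alexa 488 maleimide and the partner with Alexa 647, removing reductant beforehand and free dye afterward. Confirm they still bind.
- Start with 50 pM donor protein, 10 nM partner and 0.01% Tween 20 for 30 minutes, selecting bursts under donor excitation. Include single-label controls.
- Check that both constructs give the same pose or mix of poses, and move the dyes if not. Even a terminal dye can weaken one orientation while binding stays tight through the other.

Try both pairs in a fluorimeter at 100 nM first, since that alone may settle it.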